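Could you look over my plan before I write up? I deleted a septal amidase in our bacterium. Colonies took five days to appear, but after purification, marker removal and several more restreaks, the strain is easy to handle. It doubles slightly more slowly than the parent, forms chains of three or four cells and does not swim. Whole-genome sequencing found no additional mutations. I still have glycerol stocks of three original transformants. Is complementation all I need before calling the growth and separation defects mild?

Go back to those three stocks first. Mutants like yours can recover considerably within roughly five passages while their genomes still look clean, so your numbers may describe an adapted strain. Complementation would link the remaining defects to the gene without revealing how bad they once were.

Write down each stock's passage count, including construction. Plate the originals beside your working strain and parent, since a very sick mutant may fail in broth. Score growth, stickiness and morphology on the first growth. Use barely disturbed samples for light microscopy and record every chain length, clumps included, because recovery shows chiefly as loss of the longest chains.

Next, transfer the originals and parent five times, or more to match your working strain. Freeze intermediates, compare early and late stocks together, and sequence both. Score swimming separately, as it can stay defective while growth improves.

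This behavior is documented only qualitatively in one species, so let your comparison decide. If the traits hold steady, keep your data. If they soften, report both states with passage numbers and base severity on the earliest.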